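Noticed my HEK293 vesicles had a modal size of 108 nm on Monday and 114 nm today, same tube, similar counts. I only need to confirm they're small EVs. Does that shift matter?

No, that shift doesn't matter. A 6 nm difference is about 5%, well within normal day-to-day variation for particle tracking, and the mode is particularly sensitive to sampling, focus and detection settings. Both readings sit comfortably below the usual 200 nm cutoff for small EVs, and the steady counts argue against appreciable aggregation or loss.

Report a modal size of about 110 nm, or give both values, and carry on. Size alone doesn't establish that particles are vesicles, so if you haven't already, pair it with a blot for CD9 or CD81, TSG101 or syntenin, and calnexin as a negative marker. I'd only remeasure if a substantial tail appeared above 200 nm or the counts fell markedly.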